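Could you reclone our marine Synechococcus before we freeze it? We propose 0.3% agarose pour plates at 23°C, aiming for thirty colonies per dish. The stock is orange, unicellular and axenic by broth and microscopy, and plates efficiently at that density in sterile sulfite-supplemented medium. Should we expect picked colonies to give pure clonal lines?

Picking from a soft gel raises the question of what else can move through it. With mixed cultures, even widely spaced colonies often carry heterotrophs, probably because these swim through the agar. Such cultures call for spotting about one cell per drop on a 0.2 µm filter over live helpers and drying the spots, which keeps chemical support while preventing travel.

That problem requires a second organism, however, and your stock has none. It also forms colonies unassisted, so we needn't introduce one.

You can expect pure lines, with each separate colony very likely descended from one cell. We'll pour the plates as proposed, pick well-spaced colonies and grow them up for freezing.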